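Why might a bacterium that cannot build biofilm appear to build plenty? In cultures attacked by viruses, such mutants can form large aggregates, possibly pressed together by polymers from burst cells. A program that measures dark objects reports biofilm, although the defining matrix is missing.

Pollen can likewise appear healthier than it is. Small blobs beside the grains, probably cytoplasm forced out during staining, take up the dye that marks viability and are counted as living grains. Each error comes from naming an object without establishing what it is made of.

**Worked case**

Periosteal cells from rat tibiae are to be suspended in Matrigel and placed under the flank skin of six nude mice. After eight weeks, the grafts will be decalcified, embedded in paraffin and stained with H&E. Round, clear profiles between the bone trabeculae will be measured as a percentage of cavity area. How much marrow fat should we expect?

The measurement rests on form, and a class defined by form collects unrelated members. The adipocyte is the intended object, like the biofilm or living grain. The intruder is a vacuole, probably of residual Matrigel, which looks as empty as a fat cell stripped of its lipid.

Expect, then, that clear spaces may be conspicuous while true fat is scarce or absent. Taking the percentage at face value would credit the cells with a fate they may never have adopted. Other ossicles do contain real fat, so no figure can be promised.

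To obtain one, stain the paraffin sections for perilipin and set aside frozen tissue at harvest for Oil Red O. Process known fat identically, so that a negative means something. Measure only spaces with a positive rim, backed by lipid staining, and report those negative for both as non-adipocytic. Describe the cavities as marrow-like only if blood precursors, megakaryocytes and sinusoids distinguish them from inflammatory infiltrate.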